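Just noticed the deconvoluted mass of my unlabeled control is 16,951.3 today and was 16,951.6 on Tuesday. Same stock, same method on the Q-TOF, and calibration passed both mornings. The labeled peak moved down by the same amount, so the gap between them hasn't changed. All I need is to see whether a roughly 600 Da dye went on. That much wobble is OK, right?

Yes, that's fine. A 0.3 Da shift at 17 kDa is about 18 ppm, which is ordinary day-to-day variation for a deconvoluted Q-TOF mass. Both peaks moved together, and your dye adds about 2,000 times that much. As long as the gap matches the expected added mass, you can call it labeled.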